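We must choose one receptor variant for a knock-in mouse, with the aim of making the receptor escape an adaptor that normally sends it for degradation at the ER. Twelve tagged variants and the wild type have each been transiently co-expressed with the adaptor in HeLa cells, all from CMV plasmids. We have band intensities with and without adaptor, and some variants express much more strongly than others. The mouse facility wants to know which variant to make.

Remeasure the variants under a weaker promoter, and settle receptor expression before tuning the adaptor or choosing a mouse. A simple model shows why.

Suppose a cell makes receptor at rate p and loses it by background routes at rate kS, where S is the receptor level. Without adaptor, the steady level is p/k. The adaptor adds a route with rate VS/(K + S), where K is the half-saturating level. When adaptor is plentiful, the ceiling V is set by the cell's ubiquitination and extraction factors.

Balancing synthesis and loss gives p = kS + VS/(K + S). The fraction remaining is therefore:

F = S/(p/k) = k / [k + V/(K + S)].

When S is very large, F approaches 1 even for a fully sensitive receptor, and extra adaptor cannot raise V. A variant could thus win your ranking merely by expressing well. When S is well below K, F levels off at k/(k + V/K), which no longer depends on expression. The procedure follows from this.

1. Put the receptors under SFFV U3, leaving the adaptor under CMV. Diluting CMV receptor plasmids may leave S high in individual cells.
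2. Titrate each receptor, starting with 50 to 500 ng per well of a six-well plate at constant total DNA.
3. Estimate F as receptor with adaptor over receptor without, divided by the same ratio for an unrelated protein sharing its tag and vector.
4. Use the lowest reliably quantified level where F has flattened.
5. Next, titrate the adaptor until wild type is clearly degraded. Avoid an excess, which could destroy a normally resistant variant.
6. Choose a variant whose F stays near 1, and confirm by a chase that it persists while wild type disappears.

The model is illustrative, and saturation has only been inferred from qualitative evidence in one effector and substrate family. If lowering expression leaves your fractions unchanged, the original ranking can stand.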